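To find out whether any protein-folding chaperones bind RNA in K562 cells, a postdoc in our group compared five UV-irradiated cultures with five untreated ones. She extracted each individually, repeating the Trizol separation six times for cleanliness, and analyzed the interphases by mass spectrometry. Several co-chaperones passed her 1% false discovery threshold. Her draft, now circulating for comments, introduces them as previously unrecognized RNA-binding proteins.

The draft supports only the phrase "UV-enriched candidates." Even six extractions can leave an interphase dominated by uncrosslinked protein, and more of it is recovered when RNA-protein complexes are present. Her untreated cultures thus set the baseline too low, an error that no significance threshold corrects.

She should repeat the experiment with SILAC, combining equal quantities of irradiated and untreated cells before the first extraction so that background affects both labels alike. For each co-chaperone, the irradiated intensity minus the untreated intensity, divided by twice the untreated intensity, then estimates bound relative to free protein. Scores under 1 or low abundance warrant distrust.

The word "binding" must also wait for an immunoblot. She should split purified material that has seen no protease into equal halves and digest one with RNase. Removing crosslinked RNA should intensify the band at the expected molecular weight. Nucleolin should respond, whereas β-tubulin and unirradiated material should not, and staining should confirm RNA loss. An unchanged band leaves the question open for another in-cell assay.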